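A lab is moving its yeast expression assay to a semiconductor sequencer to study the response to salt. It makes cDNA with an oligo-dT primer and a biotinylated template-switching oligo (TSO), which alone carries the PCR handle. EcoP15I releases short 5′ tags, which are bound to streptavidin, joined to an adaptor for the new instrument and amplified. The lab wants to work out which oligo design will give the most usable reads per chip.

Whatever the sequencer, a fragment needs biotin for capture, plus the handle and adaptor for exponential amplification.

Suppose reverse transcriptase copies the primer to its free 5′ end and switches onto the TSO. After digestion and ligation, this byproduct meets every requirement, so labeling only the TSO cannot exclude it. A biotinylated poly(A)-end fragment, however, fails the handle requirement.

It follows that both oligos should carry 5′ biotin-TEG, whose bulk should hinder that switch at little cost. The mechanism is unproven, so compare primer-containing read fractions from identical RNA with and without the primer modification.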